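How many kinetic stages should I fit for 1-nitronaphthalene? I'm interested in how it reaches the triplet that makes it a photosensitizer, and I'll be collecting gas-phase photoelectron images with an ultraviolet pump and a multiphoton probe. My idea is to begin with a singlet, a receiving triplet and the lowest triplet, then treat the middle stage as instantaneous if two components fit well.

**Best answer:** A photoelectron image is built from whichever populated states your probe ionizes efficiently. A state that ionizes poorly contributes little however long it lives, so a good two-component fit cannot show that your middle stage is instantaneous. In nitrobenzene excited at 267 nm, multiphoton imaging catches the singlets yet misses a few-picosecond step visible in solution. An inaccessible cation state is one possible reason.

To find out whether your molecule behaves similarly, run broadband transient absorption at your imaging pump wavelength. Start with 340–750 nm coverage, and use both an alkane and an alcohol.

Bands that drift or sharpen call for a cooling model first. An extra decay paired with an equally fast rise, with shapes preserved, points toward an overlooked intermediate, so calculate whether your probe reaches its preferred cation states. If nothing extra turns up, rapid emptying remains reasonable.

Don't paste the solution rates into your gas-phase fit, but do wait for those spectra before dropping the middle stage.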